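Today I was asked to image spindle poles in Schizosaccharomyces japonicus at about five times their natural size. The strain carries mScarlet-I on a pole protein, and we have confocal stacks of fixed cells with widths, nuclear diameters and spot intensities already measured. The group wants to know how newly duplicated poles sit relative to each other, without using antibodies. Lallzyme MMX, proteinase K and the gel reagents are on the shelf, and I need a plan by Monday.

I should leave Lallzyme uninhibited and count it toward my total proteolysis. Its contaminating protease seems to finish what a minimal proteinase K dose cannot, so my reflex of adding PMSF could give me cells that stay small or stretch unevenly. I will save fluorescence by avoiding detergent before wall removal and scavenging radicals in the gel. This rests on limited, qualitative evidence in S. pombe, so the amounts are only starting points for my species.

On the first day, I will fix for 10 minutes in 3.2% paraformaldehyde plus 0.1% glutaraldehyde, rinse in PBS, and rinse twice in pH 5.8 citrate/phosphate with 1.2 M sorbitol. About 6 OD units then go into 1 ml of that buffer with 100 mg/ml Lallzyme for two hours at 30°C. Our lot needs checking, because some recipes call for 10 mg/ml. After two washes in PBS with 1.2 M sorbitol, I will anchor overnight in the same solution with 0.1 mg/ml Acryloyl-X.

Meanwhile, I will measure the proteinase K on casein, using Folin reagent at 660 nm and tyrosine standards. Even new stock can fall well below its label, so the nominal dose must be 3 U/ml divided by the active fraction.

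Next morning, I will wash and embed with 0.05% fresh glutathione, and no more, since excess weakens the gel. Digestion takes 30 minutes at 37°C with the corrected dose in 50 mM Tris, pH 7.5, 1 mM EDTA, 0.2% Triton X-100 and 1 M NaCl. Then the gel goes into water.

Widths and nuclear diameters should both reach about five times our existing values. Pinched cells would indicate remaining wall, and unexpanded cells at the bottom would suggest underdigestion. I will settle on the least proteinase K that expands everything evenly, retitrate after any wall change, and track losses using anaphase pole brightness.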